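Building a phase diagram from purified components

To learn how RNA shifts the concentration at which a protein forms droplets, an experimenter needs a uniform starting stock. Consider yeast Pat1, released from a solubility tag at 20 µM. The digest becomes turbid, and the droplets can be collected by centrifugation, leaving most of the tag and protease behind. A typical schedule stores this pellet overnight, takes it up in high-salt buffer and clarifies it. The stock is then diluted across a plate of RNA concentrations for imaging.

The diagram is only as reliable as the dissolution of that pellet. Pat1, like Edc3, forms condensates that withstand salt and glycerol, so clarification can leave little protein in the stock. Modest dilution offers no remedy, because condensation occurs below 1 µM. Arginine does dissolve these condensates, but the requirement rises between one hour and one day, and aged RNA-free material may acquire amyloid character. The pellet should therefore go into arginine immediately.

First, reserve most of the fusion and digest small portions at the working concentration in 25 mM HEPES pH 7.5, 150 mM NaCl and 0.5 mM TCEP. Within an hour of turbidity, add pH-adjusted arginine to 0, 50, 100, 250, 500 and 750 mM at constant protein concentration, with salt and glycerol for comparison.

Second, examine the samples microscopically, centrifuge them and quantify cleaved protein on a gel:

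Soluble fraction = supernatant band intensity ÷ band intensity of an equal unspun volume.

Adopt the lowest concentration that brings this value close to one.

Third, confirm that a trial pellet redissolves. A more concentrated stock may need more arginine, and the underlying evidence, from imaging a few proteins, does not guarantee preparative yield.

Fourth, cleave the batch without additive, pellet promptly, rinse briefly and resuspend at once in the chosen buffer. Clarify with arginine still present, and retain every fraction until the protein is located. If material is scarce, cleave directly in arginine after verifying protease activity, and keep it present during chromatography.

Fifth, measure concentration and check oligomer mass, aggregates and ideally binding against protein that never condensed. Loss of turbidity does not demonstrate native structure.

Finally, set up the plate that day. Residual arginine itself shifts the phase boundary, so make it identical in every well and repeat at a second level to judge its effect.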